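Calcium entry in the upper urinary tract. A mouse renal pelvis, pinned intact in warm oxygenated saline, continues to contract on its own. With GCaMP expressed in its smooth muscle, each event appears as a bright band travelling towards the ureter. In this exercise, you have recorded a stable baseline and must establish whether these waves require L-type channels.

Treat separate preparations with nicardipine, isradipine, the selective T-type blocker TTA-A2, or vehicle, using tenfold steps from 1 nM to 10 µM. Compare wave frequency and distance travelled.

One dihydropyridine is insufficient: at 1 µM, isradipine can extinguish visible waves that nicardipine leaves largely unchanged. Survival may reflect the relatively insensitive L-type channel Cav1.3, whereas disappearance may involve T-type inhibition. Neither explanation is proven.

Submicromolar suppression by both drugs supports L-type dependence. If only isradipine works, call the waves "isradipine-sensitive" and use TTA-A2 to assess whether T-type channels contribute.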